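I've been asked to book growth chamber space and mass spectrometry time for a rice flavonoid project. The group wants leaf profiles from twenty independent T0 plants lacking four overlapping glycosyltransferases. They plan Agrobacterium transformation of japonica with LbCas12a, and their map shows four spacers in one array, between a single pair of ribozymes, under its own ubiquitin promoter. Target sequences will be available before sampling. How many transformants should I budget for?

My estimate is twenty divided by the fraction of lines with all four genes knocked out. So I first need the fraction biallelic at every site, and that depends heavily on the guide cassette.

I can't assume a high figure for their map. An array with ribozymes only on the outside can edit poorly despite a strong promoter of its own. I'll propose keeping that promoter and wrapping every crRNA in hammerhead and HDV ribozymes. That gives nearly complete biallelic editing at four targets with callus at 32 °C. I should ask about their incubator, since the benefit isn't established in cooler culture.

Labs get different results, so I want our own numbers. I'll budget for both constructs, with the same spacers, transformed in parallel to give 30–60 independent lines each. We'll compare the fully biallelic fractions, then inspect the alleles, since an in-frame deletion may leave a working enzyme.

I'll reserve space for that comparison now and book the spectrometer after genotyping. Further plants will come from the wrapped guides if they clearly win, or from the array if it does at least as well.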